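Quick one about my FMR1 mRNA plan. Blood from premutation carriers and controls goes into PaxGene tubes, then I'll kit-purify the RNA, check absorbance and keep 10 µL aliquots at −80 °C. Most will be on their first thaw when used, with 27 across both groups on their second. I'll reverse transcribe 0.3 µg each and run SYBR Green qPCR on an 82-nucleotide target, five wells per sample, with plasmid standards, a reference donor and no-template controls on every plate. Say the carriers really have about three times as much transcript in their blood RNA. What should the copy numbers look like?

The carriers should average about three times as many copies as the controls for the same RNA input. If controls came out at 2,000 copies per well, purely as an illustration, carriers would be near 6,000. At close to 100% efficiency, that means crossing threshold about 1.6 cycles earlier. Individuals will scatter, so the groups may overlap somewhat.

The absolute numbers depend on reverse transcription yield and how much cDNA goes into each well, since plasmid standards measure cDNA copies. Those factors apply to both groups and leave the ratio intact. Replicate wells usually agree within roughly 0.2 to 0.3 cycles, so the shift should be easy to resolve, and your standards and reference donor keep the plates comparable.

I did consider whether the 27 samples on their second thaw would read low. To distort a threefold difference much, one extra thaw would have to destroy a large share of the target, mainly in one group. Purified RNA kept at −80 °C loses very little in one more thaw, and an occasional break will rarely land within an 82-nucleotide stretch. Those samples are also spread across both groups. I'd use them along with the rest and expect the threefold difference to come through.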